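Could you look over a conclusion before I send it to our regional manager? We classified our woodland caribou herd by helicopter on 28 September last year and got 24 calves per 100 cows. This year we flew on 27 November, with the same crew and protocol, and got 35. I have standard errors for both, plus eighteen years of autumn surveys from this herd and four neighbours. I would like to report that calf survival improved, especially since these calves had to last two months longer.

Hold that conclusion until you have estimated what the 60-day gap contributes. Observed ratios can rise through autumn while calves are dying, possibly because mothers join conspicuous groups later than other cows. Using the same crew would not prevent that.

1. Plot survey date against year in your archive. If dates drifted steadily, their effects may be inseparable.
2. Fit ratio = intercept + b × day of year + c × year, with a random intercept for herd, separately for periods of growth and decline.
3. Using the slope for your herd's phase, adjust November's result to 28 September. The difference between years becomes 11 − 60b.
4. Repeat at both confidence limits of b, even if it is nonsignificant, and include both surveys' sampling errors.

A slope of only about 0.18 calves per 100 cows per day erases your gain, and growing herds can exceed that. The evidence is observational and from one region, so your archive is the best guide. If timing and sampling error could cover the difference, report that improved survival is not established.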